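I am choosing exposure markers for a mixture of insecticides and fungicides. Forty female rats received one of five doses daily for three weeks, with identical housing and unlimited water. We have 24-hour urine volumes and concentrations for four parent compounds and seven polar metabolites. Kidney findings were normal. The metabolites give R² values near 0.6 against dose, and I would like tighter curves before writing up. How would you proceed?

The usual move is to convert everything to amount excreted, but that assumes dilution causes the scatter. Your design probably evens out much of it, and recorded volumes carry collection error. Conversion could weaken most of your curves, especially for the parents. Polar metabolites may improve by a few hundredths in R² or deteriorate. That estimate has little evidence behind it, so check each analyte.

1. Plot volume against dose, since a trend means conversion also changes the signal.
2. Compute concentration × volume, and also divide by weight if you dosed per kilogram and weights differ.
3. Among detected samples, remove dose-group means from log concentration and log volume. Regress the first residual on the second. Conversion reduces log scatter only if the slope is below −0.5.
4. Compare dose fits in the same rats, bootstrapping within groups for an interval on the R² difference. Retain concentration unless amount clearly wins.
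5. Inspect rank correlation and overlap between neighboring doses. A plateau at the top could be limiting your fit.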